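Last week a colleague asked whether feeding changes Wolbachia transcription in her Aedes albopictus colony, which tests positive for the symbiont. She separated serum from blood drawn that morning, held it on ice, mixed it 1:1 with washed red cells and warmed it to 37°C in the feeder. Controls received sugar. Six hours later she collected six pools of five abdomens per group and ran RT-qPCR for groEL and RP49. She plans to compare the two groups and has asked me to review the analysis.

Estimate the difference between blood and sugar directly, as she intends. For each pool, subtract the RP49 Ct from the groEL Ct to obtain ΔCt, and report relative expression as 2^−ΔCt. Compare the groups on the ΔCt scale with a confidence interval, counting each pool as one replicate and confirming that RP49 is stable across diets.

This design can mislead when the serum has been heat-inactivated, typically at 56°C for 30 minutes. That treatment disables complement and alters other components, so it can change host expression and hide a rise in Wolbachia transcripts. A claim about blood then requires a matched group fed unheated serum.

Her serum went from a fresh draw to ice to a feeder at body temperature. It was never inactivated, so she already has the comparison that best approximates natural feeding. A heated group would answer a question she is not asking.

The analysis can go ahead unchanged. She should describe the meal in her methods and state the result as transcript abundance at six hours.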